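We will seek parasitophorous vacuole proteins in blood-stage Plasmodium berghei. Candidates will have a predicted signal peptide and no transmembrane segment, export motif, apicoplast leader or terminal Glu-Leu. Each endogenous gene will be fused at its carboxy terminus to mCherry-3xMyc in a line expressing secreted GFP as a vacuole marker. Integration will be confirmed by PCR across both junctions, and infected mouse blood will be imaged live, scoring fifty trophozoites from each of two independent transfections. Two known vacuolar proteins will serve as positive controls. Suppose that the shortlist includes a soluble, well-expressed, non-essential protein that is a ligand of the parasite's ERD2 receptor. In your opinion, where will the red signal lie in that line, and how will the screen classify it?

The signal peptide delivers the fusion protein into the ER, where mCherry folds. The native protein would be caught in the Golgi by ERD2 and returned, but ERD2 recognises a KDEL-like sequence at the free carboxy terminus. Appending mCherry-3xMyc makes that sequence internal and abolishes retrieval. Excluding terminal Glu-Leu removes only the canonical ligands, so this protein must have passed the filter with a variant ending.

Without a membrane anchor, apicoplast leader or export motif, the fusion follows bulk flow across the parasite plasma membrane and stops in the vacuole, just as secreted GFP does. Binding to other ER residents could hold some back, but it would have to retain most of the protein to change the score, which is unlikely for one that normally relies on retrieval. Because the protein is non-essential, its displacement should not prevent recovery of the line. Junction PCR, positive controls and both transfections will all look correct.

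The red signal will most likely surround the parasite and overlap GFP, perhaps with a faint perinuclear ER pool. The screen will classify it as vacuolar, a false positive for an ER resident. Hits should be retested with the tag just after the signal peptide cleavage site, leaving the native carboxy terminus free.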